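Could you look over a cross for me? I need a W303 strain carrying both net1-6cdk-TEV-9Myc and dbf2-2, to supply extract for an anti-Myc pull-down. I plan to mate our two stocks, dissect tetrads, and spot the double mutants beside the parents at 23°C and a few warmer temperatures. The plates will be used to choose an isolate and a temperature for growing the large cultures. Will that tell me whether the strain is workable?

A hasty write-up might blame poor growth on the phosphosite changes, which these plates can't establish. That claim would need an untagged allele: untagged net1-6cdk suppresses dbf2-2, whereas the tagged version reportedly worsens it, possibly through the tag or a hidden strain difference.

You are only choosing culture conditions, however, and the tagged strain is the one you will harvest. Its own growth answers your question, whatever the cause. Make the cross as planned, recover segregants at 23°C, and use an isolate and temperature that grow well.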